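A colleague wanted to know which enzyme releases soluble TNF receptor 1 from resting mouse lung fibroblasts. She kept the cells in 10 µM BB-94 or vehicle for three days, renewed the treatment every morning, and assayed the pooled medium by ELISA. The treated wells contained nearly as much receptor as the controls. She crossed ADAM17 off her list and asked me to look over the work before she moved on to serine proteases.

Shedding that builds up over days without stimulation can depend on ADAM17 yet largely survive BB-94 or GM6001, even at high doses renewed daily. My review was therefore that she should restore ADAM17 to her list. Evidence for this mismatch is narrow, so her fibroblasts need their own test. She should express two independent shRNAs stably, verify depletion throughout collection, and compare release per cell with a non-targeting control. A fall with both keeps ADAM17, whatever the drug did. Suppression by overexpressed TIMP-3, but neither TIMP-1 nor TIMP-2, would add support.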